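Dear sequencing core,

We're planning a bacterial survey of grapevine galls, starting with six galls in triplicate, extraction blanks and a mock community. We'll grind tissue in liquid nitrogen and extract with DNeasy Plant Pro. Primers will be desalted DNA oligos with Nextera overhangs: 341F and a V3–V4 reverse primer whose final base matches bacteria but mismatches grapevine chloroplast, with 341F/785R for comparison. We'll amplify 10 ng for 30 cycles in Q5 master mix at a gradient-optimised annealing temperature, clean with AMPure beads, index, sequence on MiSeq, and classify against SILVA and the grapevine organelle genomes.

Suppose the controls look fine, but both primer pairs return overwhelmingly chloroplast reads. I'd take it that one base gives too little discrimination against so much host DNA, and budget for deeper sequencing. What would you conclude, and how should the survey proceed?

I first want to know whether bacterial DNA reaches the PCR. Liquid nitrogen grinding and the kit's bead beating should open most cells, and a good mock community argues against serious losses, provided it went through extraction. Galls could still contain very few bacteria relative to plastids. That would explain the 341F/785R result, but I would expect a terminal mismatch to provide some enrichment. Bead cleanup is unlikely to favour chloroplast products of such similar length, and the grapevine organelle references make wholesale misclassification improbable.

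Next I ask whether the selective primer stays selective in the tube. Its discrimination rests on one base at the 3′ end, and Q5 has a proofreading exonuclease that removes mismatched terminal bases. Ordinary desalted oligos have no protection against this. On chloroplast DNA, Q5 can trim the offending base and extend the shortened primer, and it can repeat that repair every cycle. The two primer pairs would then behave almost alike, though not every lab has found that proofreading undoes the discrimination. Optimising the annealing temperature offers little help, because a terminal mismatch barely changes duplex stability. The blanks and bacterial mock would still look fine, since neither tests chloroplast rejection.

One base might indeed prove insufficient, as some mismatches extend fairly readily, but this experiment would not have tested that fairly. Deeper sequencing would also leave the proportions unchanged. As a rough illustration, at 99 percent chloroplast you would need a million reads per sample to obtain ten thousand bacterial ones.

I am fairly confident that the leading risk is Q5 erasing the mismatch, though less sure how much enrichment an intact primer will deliver. I would make one change, ordering the selective primer with two or three phosphorothioate linkages at its 3′ end to resist trimming. As a precaution, I would compare protected and unprotected versions on the same gall extracts and mock, checking bacterial read fraction and taxon recovery, before expanding the survey or paying for more depth.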